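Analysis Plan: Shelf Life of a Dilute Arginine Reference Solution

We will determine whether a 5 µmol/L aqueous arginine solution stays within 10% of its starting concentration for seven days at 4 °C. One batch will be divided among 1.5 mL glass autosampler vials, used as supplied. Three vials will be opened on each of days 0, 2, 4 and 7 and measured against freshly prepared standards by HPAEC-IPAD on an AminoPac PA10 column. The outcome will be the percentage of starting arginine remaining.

The solution, standards and blanks will be held in polypropylene instead, with glass retained only as a comparison. Unwashed glass contributes a peak that is integrated as arginine and increases from approximately 0.6 to 2.4 µmol/L over a refrigerated week. That rise is several times our 0.5 µmol/L tolerance, so it could fail a stable solution or conceal a real loss. Fresh standards cannot correct for a signal that accumulates with storage.

Because the effect has not been characterised beyond one supplier's glass, each time point will include pure water stored in each vial type, injected alongside a low arginine standard. A peak at arginine's position in the glass blanks alone will be attributed to the vials.

If glass packaging is required and shows this peak, we will soak it in detergent for 12 hours, rinse it thoroughly with pure water and dry it at 80 °C. This clears fresh blanks, but its durability is unknown, so the full blank series will be repeated. Shelf life will be assigned only for containers whose blanks stay free of the peak through day 7.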